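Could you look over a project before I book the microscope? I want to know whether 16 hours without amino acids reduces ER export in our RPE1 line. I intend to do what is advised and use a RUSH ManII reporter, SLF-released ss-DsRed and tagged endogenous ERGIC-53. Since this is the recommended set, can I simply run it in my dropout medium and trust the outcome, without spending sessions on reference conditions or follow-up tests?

Run all three assays side by side with your own fed controls, starting with complete replacement of the medium by EBSS for 2 and 24 hours. Those are the conditions with a known pattern in RPE1 cells. Everything slows at 2 hours. At 24, ManII-SBP-GFP is still delayed while the other two are near fed rates. You cannot assume the same for a dropout medium at 16 hours, so keep those sessions.

1. Time Golgi arrival after 200 nM biotin for RUSH and after 50 µM SLF for ss-DsRed. Follow ERGIC-53 accumulating at new peripheral sites, which needs no trigger.
2. Repeat the set in your own medium at 16 hours.
3. If only RUSH lags, try much more biotin in fed and starved cells. Release was limiting if that closes the gap.
4. Otherwise, test ManII under SLF control. A delay that follows it points to transport, and one that stays with RUSH points to the assay.

Conclude that export is generally reduced only when both release systems and the endogenous cargo slow.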